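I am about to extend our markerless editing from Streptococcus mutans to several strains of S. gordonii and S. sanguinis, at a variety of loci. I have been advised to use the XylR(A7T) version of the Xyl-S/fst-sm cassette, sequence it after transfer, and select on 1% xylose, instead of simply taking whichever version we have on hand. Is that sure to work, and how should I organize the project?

Taking whichever version is on hand can leave you with no selection. A7S is as serviceable as A7T in S. mutans, but at spxB in S. gordonii DL1 it lets unedited cells grow essentially unhindered. At spxB in S. sanguinis SK36, it holds them back only about fiftyfold.

Yes, the advice works at spxB in both DL1 and SK36, where A7T reduces colony counts about a thousandfold. It also works at galK in S. mutans and S. gordonii. It is not a guarantee for every target: A7T fails at galK in SK36, and so does a parE toxin cassette. Whether its advantage really comes from the one changed residue remains unproven, but you can use it without knowing.

Organize the work by strain and locus.

1. Use A7T, also called IFDC4, as your default, and assign SK36 galK to a different selection method from the outset.
2. Read the entire cassette sequence after each transfer. Checking only the repressor codon would miss accidental mutations elsewhere.
3. For proven combinations, go directly to replacement on 1% (wt/vol) xylose.
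4. For each new combination, insert the cassette at the real target and collect several independent clones. Spread a dilution series of each on plates with and without 1% xylose, with the cassette-free parent and a strain known to select as controls.
5. Accept a clone whose growth is normal without xylose and whose viable count is lower by a factor of roughly 1,000 or more with it.
6. Where all clones fall short, make the cassette again from scratch, and then try another variant or method. These plates identify the combinations that fail, though not the reason.

Freeze each accepted intermediate, since later edits from it need no fresh comparison. Begin replacements at the proven sites now, and run the plating tests for the others in parallel.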